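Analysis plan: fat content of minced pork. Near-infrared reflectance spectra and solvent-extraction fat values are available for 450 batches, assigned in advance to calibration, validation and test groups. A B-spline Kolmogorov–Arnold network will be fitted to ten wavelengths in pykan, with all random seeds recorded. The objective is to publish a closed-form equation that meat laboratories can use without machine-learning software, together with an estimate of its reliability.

Because a reproducible network can yield widely differing equations, single extractions will not suffice. Of ten seeds, at least three, including the lowest-scoring and the publication candidate, will undergo six identical runs spanning shared and separate processes. Network agreement will be verified and every equation archived immediately.

Validation fidelity will be 1 − Σ(e − n)²/Σ(n − mean(n))², for equation predictions e and network predictions n. Values below a provisional 0.5 will constitute failures, and survivors must also predict fat accurately. Variation and failures within seeds will be reported apart from those between seeds.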